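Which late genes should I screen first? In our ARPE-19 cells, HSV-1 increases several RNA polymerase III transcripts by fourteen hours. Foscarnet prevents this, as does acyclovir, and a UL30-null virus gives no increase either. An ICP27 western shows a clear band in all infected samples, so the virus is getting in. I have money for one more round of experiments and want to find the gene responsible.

Going straight to late genes could have you reporting a replication requirement that does not exist. Your three treatments all reduce template numbers, and total viral RNA can drop by an order of magnitude or more. An ICP27 band cannot show that overall expression is comparable.

Spend the money on repeating the comparison with an established ICP4 mutant included. It makes plenty of immediate-early RNA without copying its genome. Sequence every arm, drugs included, adding spike-ins to equal total RNA before ribosomal depletion and checking that rRNA is stable. Compare viral reads divided by spike-in reads, times one million. Avoid library-size scaling, since host shutoff will differ.

If this mutant induces your transcripts, confirm with genome qPCR and another RNA assay. Replication is then not strictly required, despite your three negatives, although it may contribute in wild-type infection. RNA amount would be a possible explanation, still unproven. If the mutant fails too, the result stays ambiguous unless some nonreplicating arm makes as much viral RNA as an inducing infection.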